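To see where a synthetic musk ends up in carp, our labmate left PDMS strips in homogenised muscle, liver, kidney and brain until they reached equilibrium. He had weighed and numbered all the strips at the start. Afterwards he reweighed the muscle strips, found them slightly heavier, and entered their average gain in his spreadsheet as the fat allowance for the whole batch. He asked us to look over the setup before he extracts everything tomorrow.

The remaining strips should go back on the microbalance before any solvent touches them. A single allowance divides every result by the same number, leaving any bias between organs intact. One tissue can put at least twice as much lipid into PDMS as another, and musk dissolved in that lipid is counted as though it were in the polymer.

Adjusting the allowance for fattiness would not help. With marine mammal tissue, lean kidney tends to add around 0.6% to a strip, while fattier brain adds half that. Those figures are provisional, and only weighing will show how carp behave.

He should wipe each strip, rinse it quickly in water, dry it and find its own gain as a fraction, f, of its initial mass, m. The polymer concentration is then A/[m(1 + Kf)], where A is blank-corrected musk and K is its lipid/PDMS partition coefficient. With the rough default of 23, gains of 0.3% and 1.2% mean overestimates of about 7% and 28%. Blank strips will show whether such gains exceed weighing noise.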